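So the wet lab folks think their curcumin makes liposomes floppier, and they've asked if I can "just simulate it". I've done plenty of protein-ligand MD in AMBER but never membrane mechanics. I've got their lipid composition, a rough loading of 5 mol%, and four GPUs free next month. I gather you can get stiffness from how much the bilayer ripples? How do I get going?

Yes, softer bilayers ripple more, though lipid orientation fluctuations give the stiffness in smaller boxes.

1. Build their composition in PACKMOL-Memgen with about 600 lipids, with and without 5 mol% curcumin. Use Lipid21, TIP3P and GAFF2 for the neutral enol form.
2. Start curcumin below the headgroups, equally in both leaflets, because insertion is slow.
3. Equilibrate for 200 ns at their temperature with semi-isotropic coupling and zero tension, watching for clumping.
4. Run three 1 µs replicas each, roughly two to three weeks altogether.
5. Fit the longitudinal orientation spectrum to kT/(κq²), following Watson and Brown, taking errors across replicas.

Changes below 10% may be unresolvable, so add 10 mol% if time allows. Ask how they load curcumin, since external addition can initially deform liposomes by expanding the outer leaflet.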